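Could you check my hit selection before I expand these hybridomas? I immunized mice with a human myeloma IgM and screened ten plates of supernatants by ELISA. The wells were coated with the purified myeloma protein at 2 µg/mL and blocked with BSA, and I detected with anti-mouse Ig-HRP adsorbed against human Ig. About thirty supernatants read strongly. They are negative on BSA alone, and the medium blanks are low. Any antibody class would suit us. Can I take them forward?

Yes, take them forward. Strong signals can mislead when the antigen is held by an anti-human IgM capture serum, which may bind mouse IgM even after adsorption on mouse Ig. That format calls for an additional detector that ignores IgM. Your antigen sits directly on the plastic, so there is no capture serum to retain irrelevant mouse IgM, and your present conjugate is appropriate.

Expand the positive wells, freeze backups and subclone by limiting dilution. Then repeat the same ELISA, isotype the clones and check their specificity against other human immunoglobulins as usual.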